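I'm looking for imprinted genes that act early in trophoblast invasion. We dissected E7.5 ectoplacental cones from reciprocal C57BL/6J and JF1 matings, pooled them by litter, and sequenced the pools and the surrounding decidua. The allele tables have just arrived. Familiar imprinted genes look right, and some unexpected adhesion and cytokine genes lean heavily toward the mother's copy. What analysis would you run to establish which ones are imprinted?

Most people would subtract the decidual contribution, check that the genome returns to 50:50, and accept whatever stays maternal. That check only shows that typical genes were corrected. A cone pulls away with the narrow rim of maternal cells it was invading, and genes peculiar to that rim are diluted in whole decidua. With 6% contamination, a biallelic gene thirteen times more abundant in the rim than in your sample gets 78% of its transcripts from the mother. It reads (1 + 0.78)/2, or 89%, maternal in either cross, yet may look ordinary in your reference.

I would plan around finding out which cells make your candidates.

1. Set aside the X chromosome, where maternal expression is expected in mouse trophoblast. For autosomal genes, take the JF1 read fraction when maternally inherited minus the fraction when paternally inherited.
2. Compute r as genotype-matched decidual expression over cone expression. Estimate contamination c from presumed biallelic genes, whose bias is about c × r, and remove c × r from each score.
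3. Demand a significant absolute bias of 0.4 or more across litters. Discard genes whose r exceeds 3 and new candidates enriched in blood. Make new maternal hits clear 0.7 under your largest c.
4. Check parental direction and nearby parent-specific methylation against established imprinted genes. Be suspicious if newcomers are nearly all maternal and seldom near such marks, while allowing for methylation-independent imprinting. Contamination cannot explain paternal hits.
5. Map the candidates in intact implantation sites using spatial single-cell data or RNA probes. If the maternal rim expresses one, its bulk ratio cannot answer your question, whether or not the cone expresses it too.
6. Settle the matter by measuring alleles in trophoblast cultured from reciprocal blastocysts or in cells genotyped as fetal.

Meanwhile, withhold the adhesion and cytokine genes from your imprinted set. Describe them as maternally biased in tissue, with interface cells and imprinting both possible and trophoblast allele use still unknown.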